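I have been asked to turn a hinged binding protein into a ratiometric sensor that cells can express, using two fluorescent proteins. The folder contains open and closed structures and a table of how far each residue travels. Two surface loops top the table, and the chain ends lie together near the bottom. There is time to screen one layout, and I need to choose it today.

Those neighbouring chain ends offer attachment points that leave the fold intact. My table ignores both rotation, which also changes FRET, and the damage two bulky loop insertions could do. Nearly stationary termini can yield more working sensors, probably through fluorophore reorientation, although the evidence is limited. I will put the donor on one end and the acceptor on the other, cross every native and circularly permuted version, and compare spectra at low and high ligand. I will keep pairs whose peaks reproducibly change in opposite directions, and try loops if none does.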